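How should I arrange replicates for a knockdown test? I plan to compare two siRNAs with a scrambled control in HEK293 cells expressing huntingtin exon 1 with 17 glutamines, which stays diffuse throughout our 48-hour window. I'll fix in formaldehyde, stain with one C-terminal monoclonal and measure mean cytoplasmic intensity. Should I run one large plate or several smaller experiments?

Best answer: Replication helps only if the stain tracks the protein, and you are inferring amount from one epitope. That can fail when packing makes a site less available in some places than others. In huntingtin inclusions, one clone can leave a dark centre that another fills, probably because rim and core present different epitopes.

That problem requires inclusions, however, and your short-repeat protein stays diffuse. C-terminal antibodies label diffuse huntingtin, so your single monoclonal suits the job.

Run several smaller experiments, with at least three independent transfections on different days and every condition represented each time. Keep staining and exposure constant, subtract the background from cells lacking the construct, and average within each transfection. Then compare each siRNA with its same-day control, using transfections as your replicates.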